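A microscopist who sees a bright ring around a dark centre will naturally assume that the centre is empty or impenetrable. Yet clumps of huntingtin protein that look hollow with one antibody can fill with another, probably because the first site is less available inside. Any stain can confuse a site's availability with a protein's presence.

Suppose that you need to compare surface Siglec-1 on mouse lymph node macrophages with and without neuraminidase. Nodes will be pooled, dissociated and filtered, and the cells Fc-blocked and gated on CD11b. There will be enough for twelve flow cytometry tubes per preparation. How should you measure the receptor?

Whenever a treatment clears material from around a target, previously hidden sites may start to stain. Untreated cells resemble the clump's interior, since their own sialic acids can occupy Siglec-1, so digestion could look like a gain in receptor.

On cells overexpressing human Siglec-1, this masking hinders even the nanomolar clone 7-239, whose staining rises after neuraminidase. Clone 7D2, also ligand-blocking, changes little and indicates abundance better. For mouse Siglec-1 this is only a suspicion, so test your clones.

1. Split cells between buffer and neuraminidase, starting with 0.4 U/ml for one hour at 37 °C.
2. Confirm reduced MAL-II lectin staining.
3. Stain both groups with at least two titrated anti-mouse clones, in separate tubes.
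4. Compare background-subtracted medians, and provisionally use a clone that stays steady for abundance.
5. If all rise, check abundance by surface biotinylation and immunoblotting.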